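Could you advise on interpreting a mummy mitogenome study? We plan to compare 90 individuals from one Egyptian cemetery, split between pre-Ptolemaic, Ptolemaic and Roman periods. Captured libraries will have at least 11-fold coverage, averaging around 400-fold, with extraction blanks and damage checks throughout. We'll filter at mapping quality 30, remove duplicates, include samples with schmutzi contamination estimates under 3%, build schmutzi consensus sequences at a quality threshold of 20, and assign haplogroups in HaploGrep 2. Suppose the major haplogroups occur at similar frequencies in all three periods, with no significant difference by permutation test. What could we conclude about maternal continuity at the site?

My first question is whether contamination or damage could make the periods look artificially alike. That would require many wrong haplogroup calls. With contamination under 3%, at least 11-fold coverage and quality-filtered consensus sequences, I'd expect occasional uncertain sites, but very few changes of major haplogroup.

Next I consider how much change could go unnoticed. With roughly 30 people per period, a haplogroup at 20% is represented by six individuals, and the difference between two periods has a rough 95% margin of 20 percentage points. A sweeping replacement by a distinct population should show, whereas modest immigration could easily be missed. Newcomers from a region with similar haplogroup frequencies could also be hidden, although comparing the full mitogenomes through sequence-based FST and shared sublineages would improve resolution.

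I'd conclude that the results are consistent with broad maternal continuity among the people buried at this cemetery, with no detectable large shift from pre-Ptolemaic to Roman times. I'd report intervals on the frequency differences to show how much change remains compatible with the data. That is a sound conclusion at this scale, though it leaves room for modest or male-mediated immigration and doesn't extend to Egypt as a whole.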